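Is a sample still the same sample after a standard heating step? Plasma heated for artificial blood meals still feeds mosquitoes, but it changes their gene expression and no longer raises transcripts from their resident Wolbachia bacteria. Some blood components, possibly immune proteins, have been disabled.

Long DNA prepared for methylation sequencing likewise gives less usable material when its strands are separated at the usual 85 °C than under a cooler recipe with more formamide. Heat probably breaks some strands, preventing their amplification. The chemistry differs, but each procedure spares the bulk and loses something vulnerable.

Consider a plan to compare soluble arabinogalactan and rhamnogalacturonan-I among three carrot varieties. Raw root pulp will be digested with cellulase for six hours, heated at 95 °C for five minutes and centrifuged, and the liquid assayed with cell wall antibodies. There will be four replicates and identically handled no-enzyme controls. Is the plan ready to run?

The liquid corresponds to the plasma or DNA, and the two glycans may be its vulnerable portion. Heat-stopping un-pretreated grass digests can remove much of their soluble signal, probably because proteins linked to them precipitate. If carrot behaves similarly, all varieties will read low, differences may vanish, and the heated controls will reveal nothing.

The plan therefore needs a pilot comparing heated and unheated no-enzyme controls. Ice the unheated set for five minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter at 0.2 µm and snap-freeze. Use this cold procedure throughout unless the sets agree within replicate variation for each antibody group.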